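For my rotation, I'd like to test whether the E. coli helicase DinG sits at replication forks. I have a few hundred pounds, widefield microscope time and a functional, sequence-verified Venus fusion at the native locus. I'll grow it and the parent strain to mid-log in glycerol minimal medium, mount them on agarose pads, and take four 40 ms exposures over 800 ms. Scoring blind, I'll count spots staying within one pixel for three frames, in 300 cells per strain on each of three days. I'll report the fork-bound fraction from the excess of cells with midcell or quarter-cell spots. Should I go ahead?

I would add a control strain first. Your fusion differs from its parent by carrying a fluorescent protein, so could that alone produce the excess, whatever DinG does? Diffusion arguments suggest that it should not, but a small amount of experimental work indicates otherwise. Unfused Venus can pass a persistence rule like yours in around 30% of cells, while untagged cells show almost nothing. The spots also tend to fall at midcell and the quarters, as those windows occupy much of the nucleoid. You could therefore report substantial fork binding where there is none.

Delete the DinG coding sequence from a copy of your fusion, leaving Venus under the same expression signals, and confirm comparable brightness. Image and score it blind beside the fusion each day, since this background is not seen equally in every lab. Include washed, non-growing stationary-phase cells too. Claim replication-associated binding only if the growing fusion strain consistently exceeds both controls. Otherwise report it as undetected or unresolved, leaving brief visits possible.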